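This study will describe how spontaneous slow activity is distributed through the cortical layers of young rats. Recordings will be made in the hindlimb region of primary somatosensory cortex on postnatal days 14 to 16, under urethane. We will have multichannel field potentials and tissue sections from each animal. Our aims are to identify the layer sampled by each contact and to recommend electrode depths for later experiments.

Rationale. We will derive landmarks from age-matched animals. Adult delta reverses abruptly near 400 µm, in layers II–III, and is most negative in layer V. At our ages, layer thickness is comparable, but middle-layer synaptic currents are immature and a layer VI generator dominates. We therefore expect a gradual reversal around 750–900 µm, in layers IV–V. Adult values would place it roughly 350–500 µm too shallow, and scaling them for brain size would enlarge that error.

Starting targets. We anticipate positive waves near 200 µm, minimal amplitude near 850 µm and negative waves near 1,500–1,600 µm. The first and last are anatomical estimates.

Acquisition. Several animals will be recorded with a linear probe covering the full cortical depth before any geometry is fixed. A neck wire will serve as reference, because a local one would distort the landmarks.

Primary measure. With depths aligned to the pia, delta power will be computed per contact as the mean squared voltage at 0.5–3 Hz. A trough will count as a reversal only if simultaneous waves above and below it have opposite signs. We will report the median depth and its spread across animals.

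Layer assignment. Layers will be read from marked tracks. Histological depths will be divided by the linear shrinkage factor, the square root of the ratio of processed to unprocessed section area. Polarity will be used to infer layers only after this calibration.

Ambiguous cases. We will estimate current source density as proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², for depth z and spacing h, expecting mainly deep sinks instead of the broad adult sinks in layers III–V. Weak signals, broad minima, barely visible reversals and, at days 14–15, an absent deep power peak will not in themselves count as recording failures.

Scope. Support for the expected depths is limited, so our own profiles will take precedence. Other ages, areas, species, brain states and evoked responses will require fresh measurement.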